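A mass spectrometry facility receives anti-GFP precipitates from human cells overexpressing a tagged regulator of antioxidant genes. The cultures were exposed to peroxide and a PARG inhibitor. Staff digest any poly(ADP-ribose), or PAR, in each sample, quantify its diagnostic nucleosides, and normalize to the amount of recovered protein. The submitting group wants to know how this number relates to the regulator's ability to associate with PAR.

Start with a simple equilibrium model. For a free concentration L of PAR sites and a dissociation constant K, the fraction of protein occupied is L/(K + L). After background subtraction, the normalized signal roughly follows this fraction.

When polymer is scarce, the fraction approaches L/K. A small signal can thus mean either weak binding or little polymer, and normalizing to protein cannot separate them.

Next, consider where L comes from. Peroxide damages DNA, damage activates PARP enzymes, and these build PAR. A PARG inhibitor only slows its removal. If the overexpressed protein suppresses production, L and the signal approach zero even for a good binder. Excess CHD6 strongly suppresses PAR, although that cannot be assumed for other regulators.

It follows that the first measurement must be total PAR. Treat fusion-expressing and tag-only cells for one hour with 5 µM PARG inhibitor, with and without 1 mm-scale precision in neither timing nor handling being sacrificed between cultures, and compare samples given 1 mM peroxide with those given none. Preserved induction makes the precipitates reasonable to interpret. Collapsed induction means that you must set L yourself.

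1. Express the fusion, GFP alone and GFP-CHD4 separately. Omit peroxide, since cellular PAR is no longer required.
2. Prepare cold, clarified extracts with protease, PARP and PARG inhibitors, so that they neither add nor destroy polymer.
3. Fix the supply by loading streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes at 4°C. Load background beads with free biotin.
4. Quench both with 80 µM biotin for 15 minutes and wash twice.
5. Rotate 5 µL of packed beads in 2 mg of extract for two hours at 4°C, wash up to five times, and elute in hot SDS buffer.
6. Blot inputs and eluates for GFP, because retained protein is now the unknown.

PAR-specific capture of the fusion, with none of GFP alone, demonstrates association. Absence is informative only if CHD4 is captured. Extracts contain possible bridging partners, so direct binding must be tested with purified protein.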